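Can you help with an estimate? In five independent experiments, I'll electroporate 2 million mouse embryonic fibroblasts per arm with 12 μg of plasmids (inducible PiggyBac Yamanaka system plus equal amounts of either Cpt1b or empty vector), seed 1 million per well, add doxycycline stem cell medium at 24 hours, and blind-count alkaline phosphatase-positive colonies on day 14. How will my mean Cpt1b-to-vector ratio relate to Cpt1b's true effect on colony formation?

Let's ask what alkaline phosphatase counting relies on. It comes from work on pluripotent cells, and needs strongly stained, discrete colonies against a mostly negative background. Mouse embryonic fibroblasts undergoing reprogramming give us just that. Some partly reprogrammed colonies also stain, which would matter if we claimed full pluripotency, but our endpoint is colony formation.

Next we need colonies to stay separate. A million cells per well sounds crowded, but electroporation kills a good share, and only a small minority of survivors integrate the system and reprogram. Assuming six-well plates, we would need roughly many hundreds of colonies before merging seriously compressed the ratio, and we would see that on the plate.

Finally, we need comparable delivery. At equal mass, the Cpt1b plasmid supplies fewer copies than the empty vector, but both arms get the same total DNA, reprogramming plasmids and pulse. Any resulting difference in survival or integration is probably small beside, say, a twofold effect, and shared losses cancel.

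So we should expect the mean ratio to track the true effect of this Cpt1b overexpression on day-14 positive colonies, without substantial bias in either direction. We can take the ratio within each experiment and report the geometric mean of the five.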